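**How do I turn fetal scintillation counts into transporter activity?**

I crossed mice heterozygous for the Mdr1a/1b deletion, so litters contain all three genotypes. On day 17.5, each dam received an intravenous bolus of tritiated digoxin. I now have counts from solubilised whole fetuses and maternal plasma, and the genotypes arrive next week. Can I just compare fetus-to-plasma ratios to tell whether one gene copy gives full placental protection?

Counts like yours arise from tracer crossing two syncytial layers, with P-glycoprotein located at their interface. Gap junctions join the layers, and a slender, poorly permeable molecule like digoxin apparently goes through them without meeting the pump. Radiolabelling does not alter that route. Heterozygotes could therefore resemble wild types even with half the activity. Your counts also reflect transfer rate after the bolus and P-glycoprotein within fetal tissues.

Repeat the cross using paclitaxel, which is lipophilic and wider than the roughly 1.4 nm pore. Deliver about 3 µg/h under the skin for 48 hours, check for steady state, and assay parent drug in fetal and maternal plasma down to 0.2 ng/mL. Run equilibrium dialysis for the dams and each fetal genotype, then multiply each concentration by its free fraction before taking ratios.

Half the activity should give roughly 75% more fetal exposure with paclitaxel, against less than 20% with digoxin. The junctional route has not been directly demonstrated, so let the null littermates show how much range your probe really has.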